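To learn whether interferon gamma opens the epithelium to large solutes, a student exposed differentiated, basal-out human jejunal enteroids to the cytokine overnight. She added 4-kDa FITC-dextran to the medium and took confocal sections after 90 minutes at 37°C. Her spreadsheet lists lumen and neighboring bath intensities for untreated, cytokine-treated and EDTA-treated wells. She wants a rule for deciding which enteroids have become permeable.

The rule follows from the routes by which probe reaches the lumen. For luminal concentration L and bath concentration B, write dL/dt = k(B − L) + S, with leak constant k and active supply S. At steady state, L/B = 1 + S/(kB).

When S is substantial, tighter junctions give brighter lumens. This can happen with Lucifer yellow in differentiated basal-out enteroids, probably through apical BCRP. One then preloads the dye and looks for retention followed by a drop with EDTA. Reports are inconsistent, so anyone using that dye should check whether healthy controls accumulate it.

Her probe is 4-kDa dextran, which BCRP does not carry. Thus S = 0, and an initially empty lumen follows L/B = 1 − exp(−kt). Greater brightness does mean greater leakage.

She should proceed conventionally, dividing each lumen's intensity by its bath value, choosing a threshold between untreated and EDTA controls, and calling enteroids above it permeable. This answers her question about large solutes, although smaller defects could go undetected.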